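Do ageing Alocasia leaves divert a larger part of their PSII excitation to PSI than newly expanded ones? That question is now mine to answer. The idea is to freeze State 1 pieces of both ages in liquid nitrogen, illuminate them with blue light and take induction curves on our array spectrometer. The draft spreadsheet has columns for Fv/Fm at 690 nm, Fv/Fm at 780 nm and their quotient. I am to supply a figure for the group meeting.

That quotient won't be enough. It credits PSI with whatever PSII emits directly, and 780 nm offers no escape. In this species in State 1, Fv/Fm dips near 750 nm and then recovers, taking apparent spillover up with it.

At the bench, I must keep state from being confused with age. Every piece gets 720 nm light at 10 μmol m⁻² s⁻¹ for no less than 30 minutes before freezing.

The array gives me the scan for free. I will extract Fm and R = Fv/Fm at 690 nm and at each 10 nm step through 730–780 nm, then try the bottom of the dip as my PSI wavelength. Wherever 780 nm gives a larger R, I will show its result alongside.

The spreadsheet needs a column for γ, the part of Fm that is direct PSII light, and another for S = (quotient − γ)/(1 − γ). S tells me how much of PSI's fluorescence at Fm comes from spillover, provided that only PSII emits at 690 nm and intrinsic PSI fluorescence doesn't change during the rise. I must give γ a cell in every row, because one master cell could never change the order of my leaves.

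For estimates to put there, I will set γ(λ) = (a + bλ)/Fm(λ) and minimise the squared differences between measured R and γ(λ)·R690 + [1 − γ(λ)]·RI over the far-red points. The solver adjusts a, b and RI, which is Fv/Fm for PSI. A second pass will scale a quadratic fitted to an isolated-PSII spectrum instead. An averaged template with a vibronic shoulder would produce impossible numbers.

I will reject fits that miss the dip, put RI at or above any measured R, or place γ outside zero to R(λ)/R690. Success won't prove that a PSII tail causes the dip, since the model assumes that tail and excludes wavelength dependence in PSI's own ratio.

My figure will show S against γ from 0 to 0.20, the working span for 760 nm, widened if my fits require it. I will say that age matters only if old and young still separate under their individual corrections.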